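How much of a population does its marker find? I've been reading that human neural progenitors grafted into mouse brain can switch off their fluorescent reporter as they become neurons. Recording only glowing cells may then understate the graft's maturity.

In freshly injured mouse hearts, a reporter for fibroblast activation misses most activated cells, probably because it lags, so they get sorted as negative. In both cases, genuine members lack the identifying label.

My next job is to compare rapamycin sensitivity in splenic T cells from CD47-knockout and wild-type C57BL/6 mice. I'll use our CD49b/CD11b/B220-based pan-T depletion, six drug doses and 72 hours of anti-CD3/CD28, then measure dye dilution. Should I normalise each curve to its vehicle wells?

I'm also trusting markers to find an entire lineage, and whatever lacks them will land in the wrong fraction. My equivalents of the dark fibroblasts are immature NK cells without CD49b, CD11b or B220. Knockout spleens hold more, and these bystanders divide in culture, particularly the knockout ones. Normalising won't cancel that. If their drug sensitivity differs, I could see a shift in either direction and attribute it to T cells.

So I'll stain both genotypes for CD3, CD4, CD8 and NK1.1 after isolation, record NK carryover and seed equal CD3+ numbers. I'll repeat the panel at harvest for every dose, and normalise only the division measured in NK1.1-negative CD4+ and CD8+ cells.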